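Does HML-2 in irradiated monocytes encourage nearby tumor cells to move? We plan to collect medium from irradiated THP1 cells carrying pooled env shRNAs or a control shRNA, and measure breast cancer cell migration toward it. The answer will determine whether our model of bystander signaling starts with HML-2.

Migration reflects the medium, and the medium reflects everything the hairpins change. For at least one HML-2 pool in THP1 cells, those changes include lower RNA from other retroviral families, which sequence searching fails to predict. Losing HML-2 alone and losing several families can thus yield identical env and migration readings.

Separating these cases requires measuring the others. Compare about five expressed families, distant ones included, between the THP1 lines by RT-qPCR, with and without irradiation. If any fall, start the model with "knockdown of several families" instead of HML-2.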